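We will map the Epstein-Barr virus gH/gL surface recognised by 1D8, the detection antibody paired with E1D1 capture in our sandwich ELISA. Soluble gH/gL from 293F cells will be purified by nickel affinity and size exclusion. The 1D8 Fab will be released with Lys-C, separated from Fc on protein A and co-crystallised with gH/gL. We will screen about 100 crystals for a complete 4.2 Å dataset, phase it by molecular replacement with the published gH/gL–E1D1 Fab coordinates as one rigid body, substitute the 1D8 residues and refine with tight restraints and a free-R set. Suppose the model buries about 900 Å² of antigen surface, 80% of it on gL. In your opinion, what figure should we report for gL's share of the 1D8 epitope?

Taken at face value, the model gives gL 80% of the epitope, or about 720 Å². That requires the Fab's position to have been determined by your diffraction data.

Here it is inherited from the search model. Moving gH/gL and E1D1 as one rigid body keeps the Fab on the E1D1 site. Yet 1D8 detects antigen already captured by E1D1, so the two must bind distinct sites on this heterodimer. Correctly placed gH/gL could still give a convincing solution, while model bias at 4.2 Å lends the misplaced Fab some density. Substituting residues and refining tightly will not move it to another surface. Free R may stay high, but will not repair the error.

Repeat the replacement with gH/gL alone, look for Fab difference density, and place the variable and constant modules separately. Check the resulting site with omit maps and binding mutants.

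You should report no figure for gL's share from this model, because the 80% essentially describes the E1D1 footprint.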